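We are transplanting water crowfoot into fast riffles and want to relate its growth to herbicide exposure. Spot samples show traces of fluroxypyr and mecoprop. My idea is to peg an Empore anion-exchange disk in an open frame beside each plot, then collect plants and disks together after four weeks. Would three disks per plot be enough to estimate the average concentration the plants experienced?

Three is reasonable, but all three could be deteriorating long before harvest. Without protection, these disks can start losing their structure after roughly seven days in swift water, which makes even getting them through extraction difficult. Use open frames only to see whether a herbicide is present, over about one to four days. There is little evidence on how that lifetime varies between rivers, so peg out extras and examine them if you need to know yours.

Leave the plants for the month, but use successive sets of disks behind 0.2 µm polyethersulfone membranes. Calibrate that covered design in spiked river water first. For each herbicide, find the time to half of equilibrium, which can be just six days even behind a membrane. Change the sets within the shortest such time, unless later calibration points leave the slope essentially unchanged.

The early slope divided by water concentration gives the sampling rate. Divide each field disk's herbicide mass by that rate and its days submerged, then average the successive concentrations, weighted by duration, for comparison with growth.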